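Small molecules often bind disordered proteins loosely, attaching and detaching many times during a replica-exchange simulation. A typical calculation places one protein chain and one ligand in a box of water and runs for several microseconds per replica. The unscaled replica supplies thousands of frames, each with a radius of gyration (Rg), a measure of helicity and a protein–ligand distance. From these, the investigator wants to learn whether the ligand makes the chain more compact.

Most people first compare bound with unbound frames. Yet unbound frames can be roughly 1 Å more expanded than the ligand-free protein, even in apparently converged runs, enough to explain all the apparent compaction. Ligands may capture compact conformations and leave extended ones behind. The offset's size and direction may vary, so check yours. Run a separate ligand-free (apo) simulation with matching settings and report Rg(bound) − Rg(apo), combining blocking errors in quadrature. Then compare joint distributions of Rg and helicity, because compact helical states can gain population while mean size stays unchanged.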